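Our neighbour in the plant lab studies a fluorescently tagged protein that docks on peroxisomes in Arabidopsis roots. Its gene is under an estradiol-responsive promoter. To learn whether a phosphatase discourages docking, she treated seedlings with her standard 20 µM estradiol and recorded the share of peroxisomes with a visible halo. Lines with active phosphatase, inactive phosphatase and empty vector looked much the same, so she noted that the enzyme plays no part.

Her data show only that halos are equally common at 20 µM. A strongly driven promoter may make more protein than the phosphatase can process, and a halo can lose most of its brightness while remaining visible.

The most useful change is to induce far less. She should give control seedlings solvent alone and threefold estradiol dilutions reaching down until the signal disappears, measuring both expression and docking. The three lines should then be compared where docking is still climbing, especially at the lowest dependable signal, and again at 20 µM. Expression of the tagged protein must be comparable between lines.

She also needs amounts. Using a separate peroxisome marker, she can select 20–40 organelles per condition in each repeat and measure fluorescence minus background with constant, unsaturated settings. One minus the ratio of active to control means gives the loss at each dose, and independent repeats give its confidence interval.

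This reasoning is borrowed from limited work in mouse cells. A loss requiring catalysis that vanishes with increasing estradiol would support it in roots.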